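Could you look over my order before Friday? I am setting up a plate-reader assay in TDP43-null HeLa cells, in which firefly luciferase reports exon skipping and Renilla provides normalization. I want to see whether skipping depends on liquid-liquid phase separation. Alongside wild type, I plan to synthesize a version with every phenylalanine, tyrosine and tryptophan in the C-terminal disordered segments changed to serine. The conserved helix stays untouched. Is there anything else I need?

Your substitutions include the two tryptophans flanking the helix. They contribute to skipping by an unknown mechanism, and TDP43 can still condense without them. Your firefly signal could therefore drop for reasons unrelated to phase separation, despite the intact helix. Make your main construct a phenylalanine-to-serine version with everything else retained, which should stay dispersed and keep most of its activity. Order a tryptophan-only mutant for comparison. Check both for condensation, then compare luciferase ratios at equal TDP43 abundance. If the dispersed version rescues, that outweighs any failure of your original design.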